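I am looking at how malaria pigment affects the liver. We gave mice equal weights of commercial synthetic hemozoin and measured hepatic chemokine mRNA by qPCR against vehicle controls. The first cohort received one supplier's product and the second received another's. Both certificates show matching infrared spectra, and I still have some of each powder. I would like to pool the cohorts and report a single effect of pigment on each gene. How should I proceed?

Equal weights of hemozoin can be unequal stimuli, because activity depends on crystal size, which infrared spectra do not reveal. In a mouse macrophage line, clumped nanocrystals roughly triple IFNγ-induced nitric oxide, while parasite-sized crystals roughly double it. Liver is less predictable, and some genes respond more to the parasite-sized form, so you cannot borrow a correction factor.

Before pooling, send both powders for scanning electron microscopy and Cu Kα diffraction. You want uniform crystals of 0.8–1.0 µm, with (031) and (131) peaks about 0.3° wide at half maximum once instrument broadening is considered. Widths around 0.8° point to nanocrystals. You need the images too, since oversized crystals also give sharp peaks.

If both pass, combine the data with cohort as a factor. Otherwise, report them separately, and measure the failed product's bias beside a validated batch in one experiment.

To describe the effect of natural pigment, compare it directly with validated crystals at equal heme doses. It can stimulate cultured cells more than acid-precipitated hemozoin does, but that rests on slender evidence with unsized crystals. Your estimate could be high or low.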